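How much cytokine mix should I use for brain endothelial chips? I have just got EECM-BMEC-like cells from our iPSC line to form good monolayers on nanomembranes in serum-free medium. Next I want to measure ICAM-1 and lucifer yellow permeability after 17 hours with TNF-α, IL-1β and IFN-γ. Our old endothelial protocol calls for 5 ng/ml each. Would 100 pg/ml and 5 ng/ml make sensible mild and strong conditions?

Even your mild condition is likely to strip cells off the membrane. For this model, think of 10 pg/ml each as activating and 25 pg/ml as barrier-breaking, with cell loss from about 50 pg/ml. The reason for this sensitivity is untested, and the values come from one line, so check yours.

1. Dose apically at 0, 1, 10, 25, 50 and 100 pg/ml each for 17 hours.
2. Look over the entire membrane by phase contrast while the cells are alive. This matters most, because holes found after staining are easily blamed on handling.
3. Collect lucifer yellow for one hour. Calculate Ps = Ct·V/(Ci·t·A) from collected concentration Ct, collected volume V, input concentration Ci, time t and area A. Then use 1/Pe = 1/Ps − 1/Pm, taking Pm from coated, cell-free chips.
4. In units of 10⁻³ cm/min, call Pe up to 0.6 tight, 0.6 to 1.5 leaky, and anything higher disrupted. Controls should sit near 0.4. Report chips too damaged to measure as well.
5. Normalize ICAM-1 to same-day controls and read it alongside nuclear counts.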